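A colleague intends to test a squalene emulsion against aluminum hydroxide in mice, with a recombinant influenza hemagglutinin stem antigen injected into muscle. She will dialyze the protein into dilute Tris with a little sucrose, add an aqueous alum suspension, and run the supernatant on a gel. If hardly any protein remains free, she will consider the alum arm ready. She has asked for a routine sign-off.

I would change the vehicle before signing. Her dialysis leaves the alum dose essentially without NaCl, and in that condition this antigen gives lower titers and weaker protection in mice. An almost empty supernatant lane will not expose the loss, because more than 90% binds with or without salt at the same pH. The emulsion would get credit for beating an underperforming control.

If she asked me why, I would say that I have a couple of suspicions, clumping of the alum and relief of the low tonicity, and I wouldn't put money on one over the other.

She should make the final suspension 5 mM Tris, 2% sucrose and 140 mM NaCl at pH 8, allowing for the liquid that comes with the alum. She should then run her supernatant gel on that suspension and assess potency from serum IgG, preferably over several antigen doses with the alum amount fixed. I will approve the plan once the salt is in the recipe.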